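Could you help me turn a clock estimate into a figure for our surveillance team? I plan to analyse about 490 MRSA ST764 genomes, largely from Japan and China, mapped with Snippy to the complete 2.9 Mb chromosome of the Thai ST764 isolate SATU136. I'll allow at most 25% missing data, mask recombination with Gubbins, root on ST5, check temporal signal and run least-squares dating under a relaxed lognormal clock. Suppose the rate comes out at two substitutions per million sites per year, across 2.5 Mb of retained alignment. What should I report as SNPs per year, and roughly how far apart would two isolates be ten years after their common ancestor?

I start with what the clock measures: substitutions accumulating along one lineage at retained sites. Two per million sites per year across 2.5 million sites gives five a year. That requires constant sites to be accounted for, since Gubbins outputs a variable-site alignment. A mistaken denominator would probably shift the rate by around a hundredfold, though, and yours is ordinary for S. aureus.

Could the Thai reference hide changes? It would have to be divergent enough to spoil mapping across much of the retained sequence. Within ST764, I'd expect roughly hundreds of core differences, far too few for that. Sequence absent from SATU136 simply falls outside this estimate.

Could something else mimic a clock? Recombination is masked, but Japanese and Chinese clades sampled in different years could create a trend. Without real temporal signal, I'd expect that trend to vanish within clades, which your planned check can show.

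I'd report about 5 SNPs per lineage per year across the 2.5 Mb recombination-masked alignment. Two isolates each sampled ten years after their common ancestor should differ by about 100 SNPs, because each gains about 50. Chance alone gives roughly 80 to 120, and rate uncertainty and variation between branches will widen that range.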